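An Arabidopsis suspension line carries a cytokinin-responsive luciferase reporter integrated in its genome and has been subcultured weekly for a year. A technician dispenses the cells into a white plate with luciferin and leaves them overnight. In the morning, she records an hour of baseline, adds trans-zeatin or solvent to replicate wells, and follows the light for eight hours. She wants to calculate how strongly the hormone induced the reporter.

The usual approach is to let cells settle overnight and divide treated signal by mock, which can understate induction when background builds during the wait. To see why, let B be the integrated light produced without hormone and S the extra light caused by it. Mock wells give B and treated wells give B + S, so their ratio is 1 + S/B.

In freshly transfected suspension protoplasts, newly delivered plasmid starts making luciferase and B climbs, probably masking later synthesis. That is the reason for giving such cells luciferin at about 6 hours and hormone at 7.

Here, however, the reporter is integrated and has been expressed for many generations. Plating introduces no DNA and starts no new burst of plasmid expression. B reflects the line's ordinary basal activity, which is the proper reference, so the overnight settling can stay.

The technician should confirm that the groups agreed before treatment and calculate each area under the curve (AUC) over the eight hours. Fold induction is then mean AUC(treated)/mean AUC(mock), and subtracting those means gives S.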